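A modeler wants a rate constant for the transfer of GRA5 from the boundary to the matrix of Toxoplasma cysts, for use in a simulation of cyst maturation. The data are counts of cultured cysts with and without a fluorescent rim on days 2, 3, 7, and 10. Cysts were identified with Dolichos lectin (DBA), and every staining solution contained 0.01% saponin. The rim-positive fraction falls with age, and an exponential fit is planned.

A rim is counted only if it exists, survives staining, and is reached by antibody. At age t, the observed fraction is therefore F(t) = P(t) × S(t) × A(t), where P is true prevalence, S is survival, and A is access.

Fitting F recovers the biological rate only if S × A is constant. In continuous saponin, however, S falls from nearly one in young cysts to roughly half in old ones. A constant P then produces a convincing decay.

To bring S near one, treat fixed cysts with 0.01% saponin for 10 minutes, then use only detergent-free buffers.

That sacrifices access: DBA no longer reveals cysts on days 1 to 3. The denominator must therefore come from transmitted light and a bradyzoite marker. Each age also needs companions kept in 0.01% saponin and in 0.2% Triton X-100, to show young walls and extraction.

With similar antibody access at the rim, F(continuous)/F(pulse) approximates S. Measure it locally, since other strains may differ. Fit a rate only if F(pulse) itself declines.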